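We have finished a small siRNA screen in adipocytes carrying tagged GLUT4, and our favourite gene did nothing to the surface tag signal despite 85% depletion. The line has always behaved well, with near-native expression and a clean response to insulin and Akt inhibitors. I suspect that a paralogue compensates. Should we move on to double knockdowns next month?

Retest that gene on endogenous GLUT4 in parental cells first. Even a well-behaved reporter can miss real knockdown effects, so you know only that the reporter was unaffected.

Before trusting the screen, knock down about ten known regulators in both lines, measuring surface GLUT4 and endogenous transferrin receptor. Divide by non-targeting signals and regress reporter-line responses on parental ones. You want slopes near one, with scatter no greater than replicate noise. If only transferrin receptor agrees, suspect the reporter. If neither agrees, check transfection and noise.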